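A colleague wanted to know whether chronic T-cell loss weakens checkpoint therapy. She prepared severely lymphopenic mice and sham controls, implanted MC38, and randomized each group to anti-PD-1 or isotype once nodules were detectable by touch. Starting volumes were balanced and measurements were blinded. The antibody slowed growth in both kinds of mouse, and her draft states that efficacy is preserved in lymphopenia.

A reduced T-cell pool limits treatment only when the tumor demands more than that pool can supply. Tiny MC38 tumors may never make that demand, and balancing their volumes does not change this. Her statement holds only for very early treatment.

She should next pilot the same four groups at several enrollment sizes, including 100–200 mm³. There is no agreement among laboratories on whether anti-PD-1 alone slows those larger tumors in intact mice, so she must find out in her own colony. If the hosts diverge, no extra treatment is needed.

If even controls stop responding, she should give every group chemoradiotherapy at 100–150 mm³, using 12 Gy locally and 4 mg/kg cisplatin on day 0. Anti-PD-1 or isotype follows at 10 mg/kg on days 2, 5 and 8. Controls can then gain from blockade while severely lymphopenic mice do not. Because this pattern is not widely confirmed, she should verify the control benefit first, then test the host × treatment × time interaction on log volume with a mixed model. Her paper should include all the settings.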